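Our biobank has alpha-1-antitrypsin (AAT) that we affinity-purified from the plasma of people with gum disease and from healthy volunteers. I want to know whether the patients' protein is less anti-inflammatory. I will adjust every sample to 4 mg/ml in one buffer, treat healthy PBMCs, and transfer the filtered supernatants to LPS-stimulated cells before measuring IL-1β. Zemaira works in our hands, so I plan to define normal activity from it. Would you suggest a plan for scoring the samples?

Zemaira could make even your healthy samples look defective. Its purification includes a reducing step, and suppression in this assay tracks the free Cys232 thiol that such a step is expected to expose. Affinity purification alone leaves capped cysteines capped. Like Prolastin, your preparations may be thiol-poor and give essentially no suppression in either group. Oxidized AAT is the active form against ATP-triggered release, but that ranking reverses here.

Start with a fluorimetric thiol assay on every buffer-exchanged sample and your working Zemaira. Subtract the blank and divide by protein molarity, about 77 µM at your concentration. There is no accepted pass mark.

Then pilot a few healthy samples beside Zemaira on shared donor cells. Use 30 minutes of serum-free treatment, 3 kDa filtration and six hours with 1 µg/ml LPS, including untreated-cell, oxidized-AAT and cell-free controls. This check matters because the thiol link has only limited support.

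If healthy samples are inactive, do not score patients as deficient. You can try reducing both groups' protein and removing the reductant, although that erases any native difference in capping.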